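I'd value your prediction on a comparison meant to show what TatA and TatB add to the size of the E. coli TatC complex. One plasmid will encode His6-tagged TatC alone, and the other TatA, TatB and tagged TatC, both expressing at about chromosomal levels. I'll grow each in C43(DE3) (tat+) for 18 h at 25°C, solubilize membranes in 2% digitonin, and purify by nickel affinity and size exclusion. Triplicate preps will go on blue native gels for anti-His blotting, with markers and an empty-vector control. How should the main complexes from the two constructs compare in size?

I'd expect the main complexes to be about the same size, roughly 400–600 kDa on the gel, because your "TatC alone" cells also make TatA and TatB. Would the host's supply be enough to matter? With heavy overproduction it would be swamped, but at chromosomal levels there is a comparable amount of TatB, so much of your tagged TatC should join ordinary TatBC complexes, which survive digitonin. If TatB runs short, you may also see some smaller species. Anti-His won't reveal the untagged partners, and the empty vector won't either, so matching bands wouldn't mean TatA and TatB add nothing. I'd move both plasmids into a ΔtatABCDE host and blot for TatA and TatB too.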